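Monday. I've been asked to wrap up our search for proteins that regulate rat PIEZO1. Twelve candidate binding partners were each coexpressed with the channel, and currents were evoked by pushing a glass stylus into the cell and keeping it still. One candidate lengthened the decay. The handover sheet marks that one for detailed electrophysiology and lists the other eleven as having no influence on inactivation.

Those eleven worry me most. As a cell slackens around the stylus, deactivation probably mimics normal inactivation, so following up only the hit would preserve any false negatives. Pressure clamp should be my primary screen for all twelve. In cell-attached patches, I'll compare peak/end current during near-saturating 500 ms suction, then measure how much a half-second −20 mmHg prepulse suppresses a −60 mmHg test. Both must match channel-only controls before I dismiss anything. Not every group sees such masking, so I'll plot suction against stylus results to find out whether we do.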